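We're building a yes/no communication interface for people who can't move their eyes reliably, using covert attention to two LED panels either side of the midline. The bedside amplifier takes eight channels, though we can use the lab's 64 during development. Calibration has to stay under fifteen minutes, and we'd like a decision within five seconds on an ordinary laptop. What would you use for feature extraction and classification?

I'd use filter-bank canonical correlation analysis, feeding the scores for both frequencies and their second harmonics into shrinkage LDA. Add left and right posterior alpha log power, since covert SSVEP modulation is modest, and keep the tags outside alpha, say 15 and 19 Hz.

Start with O1, O2, Oz, POz, PO3, PO4, PO7 and PO8, using the 64 channels to check placement. Judge sites in both hemispheres by the attended minus unattended difference, which may be largest away from the strongest flicker response. Eighty four-second calibration trials fit comfortably with breaks. Discard each first half second and cross-validate by block. Computation takes milliseconds. If the LEDs are phase-locked to the recording, compare TRCA, which can benefit from individual templates.

Return "undecided" when confidence is low, and verify each session with known-answer questions. Test intended users early, and offer an auditory or tactile P300 interface to those staying below about 70%.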